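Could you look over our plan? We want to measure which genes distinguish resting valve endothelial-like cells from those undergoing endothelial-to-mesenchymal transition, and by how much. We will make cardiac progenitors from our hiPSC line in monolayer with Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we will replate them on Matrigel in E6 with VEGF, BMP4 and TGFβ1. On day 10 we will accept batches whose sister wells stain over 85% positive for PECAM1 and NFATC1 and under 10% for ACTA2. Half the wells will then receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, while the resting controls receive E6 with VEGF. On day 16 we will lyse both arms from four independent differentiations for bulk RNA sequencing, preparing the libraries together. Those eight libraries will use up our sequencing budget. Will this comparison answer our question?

Four independent differentiations, each split between both arms, should reveal the larger expression changes in this line, and preparing the libraries together keeps preparation batch from masquerading as biology. Some genes will respond directly to the different growth factors, but that comes with inducing the transition this way and mainly affects how you describe the result.

Your staining gives good evidence that the cells start out endothelial-like. But you stain on day 10 and collect RNA on day 16. Will the controls still be resting by then? Endothelial cells made from hiPSCs can drift toward a mesenchymal state, although labs report mixed results on this, and yours will already have spent six days in TGFβ1 and BMP4, both of which promote that transition. Withdrawing those factors and supplying VEGF helps, but nothing in the medium blocks the cells' own TGFβ signalling. You also accept up to a tenth ACTA2-positive cells, which have another six days to multiply.

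Either route would put mesenchymal RNA into your baseline. Suppose a gene is twentyfold higher in transitioned cells, and the treated arm converts fully. If such cells supply a quarter of the control RNA, the baseline rises to 5.75 times its resting level, and you measure only about 3.5-fold. Weaker changes could drop off your list altogether. All four differentiations could drift alike and agree nicely, and with no day 10 library, you would struggle to tell drifting controls from weak induction.

I can't say that your controls will drift, but it is plausible, it would distort the very magnitudes you want, and you cannot sequence twice. So keep the design, but freeze the day 16 lysates and first stain day 16 sister wells from both arms for the same markers. Make libraries only if the controls still meet your day 10 criteria, without a clear rise in ACTA2, and the treated cells have clearly shifted. If they pass, I would expect the comparison to answer your question. If the controls fail, fix the resting condition before spending the budget.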